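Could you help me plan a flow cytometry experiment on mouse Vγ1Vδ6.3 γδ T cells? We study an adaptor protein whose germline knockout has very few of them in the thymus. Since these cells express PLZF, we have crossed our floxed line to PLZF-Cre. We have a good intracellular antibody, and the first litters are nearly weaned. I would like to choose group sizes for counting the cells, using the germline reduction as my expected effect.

Run a pilot before adopting that effect size. PLZF expression tells you when excision can begin, but the adaptor may disappear much later. In iNKT cells, this driver deletes Il2rb gradually and incompletely, leaving residual protein and normal populations despite a severe germline defect. That evidence concerns one allele in another lineage, so measure the timing in yours.

Sort immature and mature Vγ1Vδ6.3 thymocytes, using CD24 and CD44, and quantify excision in each fraction by PCR. Stain the same fractions for the adaptor. Calculate the protein remaining as (deleted − background) / (stage-matched control − background), using fluorescence intensities. Without a deletion reporter, remember that escapees inflate the population's signal. If the deleted fraction falls with maturation, suspect selection for those escapees.

Plan around a germline-sized loss only if most cells lose the adaptor before the step that needs it. Otherwise, counts may be close to normal. Run germline knockouts alongside, and interpret normal conditional counts as tolerance of the depletion you achieved.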